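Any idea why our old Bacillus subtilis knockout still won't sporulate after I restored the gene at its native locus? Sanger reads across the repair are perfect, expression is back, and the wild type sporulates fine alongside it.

My best bet is a second mutation elsewhere in the old strain. Sporulation defects accumulate readily during passaging, and a knockout that already can't sporulate has no selection to keep the rest of the pathway intact. It may also have come from a different parent than your current wild type.

Less likely, a leftover marker, scar or plasmid integration is disturbing a neighbouring gene beyond your Sanger reads.

I'd transform your repaired locus into a fresh knockout made in the working wild type, or directly into the wild type if the repair has a linked marker. Use a PCR product or dilute genomic DNA to limit co-transfer of other mutations, and test several verified clones.

- If they sporulate, the old background is at fault. Carry on with a freshly built knockout and repair, and recheck the knockout phenotype, since the second mutation could have caused it all along.
- If they don't, suspect the locus. Check its size with primers outside the homology arms, measure downstream expression, and rebuild it without the marker or scar.

Compare strains after 24 to 48 hours in Difco sporulation medium at 37 °C, plating before and after 20 minutes at 80 °C.

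If the result is ambiguous or you need that particular strain, sequence it alongside the wild type, looking first at spo0A, sigH, kinA and the other phosphorelay genes.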